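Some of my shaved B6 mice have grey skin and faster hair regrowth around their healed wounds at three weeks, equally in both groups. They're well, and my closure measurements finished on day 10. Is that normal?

Yes, that is normal. B6 back skin is pink when the follicles are resting and turns grey, then black, as they enter the growth phase (anagen) and make pigment. Wounding triggers anagen in nearby follicles, so a dark patch with early regrowth around a healed wound is expected at three weeks.

Your closure measurements were already finished and both groups look alike, so analyse them as planned. If you are collecting the scars, photograph the area and compare sites at a similar hair cycle stage, because anagen skin is thicker.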